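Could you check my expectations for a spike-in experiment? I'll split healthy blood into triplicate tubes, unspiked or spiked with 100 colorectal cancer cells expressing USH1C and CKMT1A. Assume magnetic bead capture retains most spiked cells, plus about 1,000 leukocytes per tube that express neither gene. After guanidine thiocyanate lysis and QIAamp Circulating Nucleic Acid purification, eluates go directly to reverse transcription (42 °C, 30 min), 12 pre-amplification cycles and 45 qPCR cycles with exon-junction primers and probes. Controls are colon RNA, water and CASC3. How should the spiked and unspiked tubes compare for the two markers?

Let's follow the material through the tubes. The beads deliver most of our 100 tumour cells among roughly 1,000 leukocytes. Even a modest ten transcripts per tumour cell would give several hundred copies of each marker, while the leukocytes add none. Guanidine thiocyanate then releases that RNA and inactivates RNases.

Could something we added suppress the enzymes? Guanidine and wash ethanol certainly can, but the column washes and drying spin normally leave too little to matter, and the beads stay out of the eluate. The kit recovers RNA as well as DNA, and its carrier RNA, if used, helps limit losses. Poly(A) carrier can compete for oligo(dT), but that doesn't apply to random or gene-specific priming. To erase our signal, we would need to lose nearly all the template, which should also show up as late or absent CASC3.

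What else comes through the column? Without DNase, we keep genomic DNA, including leukocyte copies of both genes. Exon-junction assays should not detect those intron-containing copies. A false signal would need a matching processed pseudogene or poor junction specificity, and nothing here suggests either. The unspiked tubes test this directly.

Could all that cycling create a positive? Twelve pre-amplification cycles give at most about 4,000-fold gain, bringing real targets comfortably into range. Stray template would be amplified too, but probes reject most nonspecific products, and water carried through the whole amplification checks for reagent contamination.

We should therefore see USH1C and CKMT1A clearly detected in all spiked tubes and undetected in unspiked tubes. Spiked Cq values might fall roughly in the twenties, depending on expression and the fraction carried forward. CASC3 should be positive in both sets, at similar or somewhat earlier Cq with the spike. Colon RNA should be positive for both markers, and water should be negative.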